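A bacterial geneticist would naturally expect more donor cells to deliver an editing plasmid to more recipients. From my reading, the count can fall instead, because repeated mating kills recipients. The edited fraction of survivors hides the loss. Putting an exclusion gene on the transferred DNA protects them.

I also read about adult lung organoids. Removing growth signals and adding a kinase inhibitor gives excellent markers of gas-exchanging cells, yet can leave clumps that won't come apart into intact cells, for reasons unknown. In both cases, I could admire the proportion while losing the quantity.

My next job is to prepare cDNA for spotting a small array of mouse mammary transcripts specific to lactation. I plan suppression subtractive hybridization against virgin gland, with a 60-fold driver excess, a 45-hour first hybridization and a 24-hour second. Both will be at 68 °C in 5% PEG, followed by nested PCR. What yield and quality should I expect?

My 45 hours are the equivalent of the donor surplus or the harsh medium. Enrichment is my attractive proportion, and the quantity I need is hybrids with both adapters. The resemblance is only a pattern, but the cause here is known. Those hybrids arise in the second step from remaining single strands, and a long first step leaves these too dilute to pair at a useful rate.

I would have predicted a smaller, cleaner library. In fact, beyond roughly 18 hours at constant PEG, I may get nothing to spot.

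As with the exclusion gene, an addition lets me keep the high setting. The 45 hours will pay only if I speed up the second annealing. I'll combine the samples without denaturing, then add 55% PEG at a quarter of their volume, taking 5% to 15%. After 24 hours I'll amplify, look for product, and compare a milk protein transcript and several shared ones with the starting cDNA.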